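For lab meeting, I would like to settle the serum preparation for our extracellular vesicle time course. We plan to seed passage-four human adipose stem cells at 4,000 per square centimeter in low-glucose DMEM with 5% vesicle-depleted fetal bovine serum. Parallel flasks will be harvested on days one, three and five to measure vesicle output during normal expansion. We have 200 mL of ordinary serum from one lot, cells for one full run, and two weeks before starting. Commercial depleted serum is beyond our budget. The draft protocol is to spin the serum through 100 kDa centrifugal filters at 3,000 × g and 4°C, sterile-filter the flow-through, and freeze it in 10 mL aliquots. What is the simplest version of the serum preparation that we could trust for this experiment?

Will the filter remove vesicles? I expect so. Its pores are roughly 10 nm across, against about 30 nm or more for vesicles.

What else will it remove? Fibronectin, lipoproteins and large carrier complexes exceed the cutoff, and much albumin may stay behind as the membrane fouls. I therefore cannot treat 5% filtrate as 5% serum. Poor attachment and slower growth are both risks, and either would undermine a measurement of normal expansion.

Do I have enough serum? Assuming nine flasks at 15 mL, I need 9 × 15 × 0.05 = 6.75 mL. Several times that is affordable, but adding more filtrate would not replace excluded proteins.

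Could I just attach the cells in ordinary serum first? That addresses attachment, but leaves five days of sparse growth. Assuming a two-day doubling time, I expect 2^(5/2), or 5.7-fold, expansion. If doubling slows to four days, I get 2^(5/4), or 2.4-fold. I don't know the actual slowdown, and I have no second run in which to correct it.

Is there a gentler alternative? Overnight ultracentrifugation leaves much more soluble protein, and diluting first improves pelleting. It leaves some bovine particles, but I can measure that background, whereas I cannot subtract altered cell behavior. I am assuming that two weeks is enough to borrow rotor time.

What would I take to lab meeting? I would dilute the serum to 20% in DMEM, spin at 100,000 × g for 18 hours at 4°C, collect the upper supernatant, sterile-filter it and freeze aliquots for use at 5% final serum. I am moderately confident of near-normal expansion. I would include cell-free medium blanks at each harvest and one small ordinary-serum well as a growth reference.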